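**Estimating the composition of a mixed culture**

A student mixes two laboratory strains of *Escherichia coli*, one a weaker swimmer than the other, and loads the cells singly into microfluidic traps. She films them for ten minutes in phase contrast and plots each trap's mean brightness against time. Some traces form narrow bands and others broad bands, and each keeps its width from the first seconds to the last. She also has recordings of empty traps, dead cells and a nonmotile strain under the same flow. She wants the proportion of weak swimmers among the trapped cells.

The standard analysis gives each recording one score, fits two Gaussians to the scores, and reads their weights as population fractions. Its weakness appears when tightly confined cells alternate between vigorous motion and long slow spells. A good swimmer filmed mostly during such a spell is counted as a poor one, which inflates the slow fraction in every replicate. Such recordings must be scored in short sliding windows to separate time spent slow from cells that stay slow.

Here, however, every trace keeps its width for ten minutes. The cells are not changing state, so one number describes each fairly, and the standard analysis is appropriate.

1. For every occupied trap, divide the standard deviation of the complete brightness trace by that of an empty trap.
2. Score the dead and nonmotile controls in the same way. Retain experimental cells with similar scores, because a cutoff at that level can also remove weak swimmers.
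3. Draw a histogram with one score per cell. If it has two peaks, fit a mixture of two Gaussians. Otherwise, present the distribution without dividing it.
4. Report the weight of the lower component as the low-motion fraction and the other weight as the high-motion fraction. To label individual cells, put the boundary where the weighted curves cross between the peaks.
5. State how many low-scoring cells cannot be distinguished from the nonmotile control, since these may not swim at all.
6. Obtain a confidence interval by resampling cells and refitting. If several independent mixtures were prepared, resample mixtures first and then cells within them.

The result should be accompanied by the trap dimensions and the ten-minute observation time, because another geometry could produce different behavior. The scores describe motion inside traps. Swimming speeds in micrometers per second would require tracking cells in open liquid.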